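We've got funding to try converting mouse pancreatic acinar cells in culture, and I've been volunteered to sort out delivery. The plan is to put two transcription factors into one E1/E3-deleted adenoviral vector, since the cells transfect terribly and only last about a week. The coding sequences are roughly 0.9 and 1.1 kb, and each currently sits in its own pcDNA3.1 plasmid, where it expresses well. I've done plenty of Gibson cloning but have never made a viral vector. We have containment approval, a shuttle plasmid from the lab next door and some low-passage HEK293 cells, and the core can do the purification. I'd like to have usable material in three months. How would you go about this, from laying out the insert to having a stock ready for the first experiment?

I'd make one 2A-linked cassette and use AdEasy, provided your shuttle is compatible. Your 2 kb fits easily, and three months is realistic. Move only the coding sequences from pcDNA3.1, because tandem CMV promoters can recombine during virus growth and delete the gene between them. Even simian CMV can recombine with human CMV, so it isn't a safe second promoter.

1. In week 1, sequence the shuttle, obtain its matching backbone and book the core. Borrow a GFP adenovirus to test delivery and promoter activity in your acinar cells.
2. In weeks 1 to 3, Gibson assemble CMV, a Kozak sequence, factor A without its stop, GSG-P2A, factor B and a polyA signal. Put whichever factor tolerates a C-terminal tail first, and avoid internal PmeI and PacI sites. A GFP reporter is worth including. If it has its own cassette, use an unrelated promoter such as EF1α and a different polyA signal. Transfect HEK293 cells and blot for both factors before proceeding.
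3. In weeks 3 to 4, linearise with PmeI and electroporate BJ5183-AD-1. Screen small kanamycin-resistant colonies with PacI, expecting a band above 30 kb plus one of 3 or 4.5 kb. Move two correct clones into a recA-deficient strain and sequence them.
4. In weeks 5 to 7, transfect about 5 µg of PacI-cut DNA per T25 of HEK293 cells. Allow 10 to 14 days, sometimes longer, for plaques, then harvest the cells and freeze-thaw three times. Rescue a reporter-only control alongside.
5. In weeks 7 to 10, amplify over two or three rounds to the core's requested scale. Keep early lysate as your seed stock.
6. In weeks 10 to 12, have it purified, titre by hexon staining, test for replication-competent virus and confirm both proteins. Digest viral DNA beside the parental plasmid to check for deletions. Store single-use aliquots at minus 80.

For the first experiment, try MOIs of 10, 30 and 100 on the day of isolation. Acinar cells turn duct-like spontaneously in culture, so the matched control vector matters.

If the control rescues but yours doesn't, the factors may be hampering the producer cells, and a Tet-regulated promoter is the usual fix. Two separate vectors are better if you need to vary the ratio. If you have no recombinant by week 5, send the shuttle to a vector service.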